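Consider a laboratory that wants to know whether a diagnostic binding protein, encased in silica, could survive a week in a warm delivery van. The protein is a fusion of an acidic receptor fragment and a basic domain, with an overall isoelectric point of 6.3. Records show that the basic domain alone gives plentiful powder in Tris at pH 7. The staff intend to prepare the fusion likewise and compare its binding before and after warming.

Stability measurements come from protein that has been captured, filtered, dried and released. If capture fails, a missing binding signal says nothing about heat. Near-neutral proteins in Tris at pH 7 can form particles too small to filter, even when they carry a basic domain. The whole fusion's isoelectric point should guide the buffer choice.

Begin with additive-free 50 mM glycine at pH 7.4, removing all Tris and monitoring the weakly buffered pH. Capture can then be almost complete, although support comes from few proteins. Verify it at 1 mL scale against Tris with and without 20 mM calcium chloride, including protein-free blanks. Combine prehydrolysed tetraethyl orthosilicate at 1:50 with 1 mg/mL protein. After an hour, centrifuge at 14,500 × g, wash with water and assay both liquids. Subtract the fraction of input they contain from one to obtain capture. Precipitate alone proves little, especially with magnesium.

Prepare powder under the best condition. Only then hold powder and untreated solution at 37 °C for seven days, release the encased protein, and compare both with unstressed material.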